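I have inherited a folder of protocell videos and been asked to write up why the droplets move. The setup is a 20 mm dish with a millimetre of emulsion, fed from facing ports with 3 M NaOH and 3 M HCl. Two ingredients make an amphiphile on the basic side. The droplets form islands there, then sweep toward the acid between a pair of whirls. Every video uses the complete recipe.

I have two things to explain, whirls and islands, and they may have different causes. Feeds this concentrated could turn the layer over unaided, perhaps because they are so dense. So I cannot infer Marangoni driving from motion away from the amphiphile source.

I need runs lacking each ingredient in turn, with identical feeds and depth. I will map velocities and count islands independently. Whatever persists in both runs does not need the amphiphile. If only the islands go, I will credit it with clustering, then compare speeds for any additional push.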